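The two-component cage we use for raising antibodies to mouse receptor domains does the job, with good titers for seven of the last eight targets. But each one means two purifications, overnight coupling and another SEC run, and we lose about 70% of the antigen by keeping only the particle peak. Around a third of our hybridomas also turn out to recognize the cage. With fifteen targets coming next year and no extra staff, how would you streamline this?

I'd keep the cage and drop the final SEC, since a little free antigen rarely harms an immunization.

1. Make the year's cage in one batch, check endotoxin and freeze-thaw stability, and freeze aliquots, leaving one purification per target.
2. Check an old SEC trace. If the lost antigen is uncoupled, reduce input to about 0.5 antigen per coupling site. If it is aggregated, lower loading may also help, but retain SEC for those targets.
3. Couple several targets in parallel, spin, and check by gel and DLS. Desalt if coupling is chemical.
4. Screen hybridomas directly on antigen lacking the cage and shared tags. A third recognizing the cage is tolerable, and a final boost with free antigen should reduce it.

Compare titers on one previous target before switching all fifteen. You could also try that target fused to a short self-assembling peptide such as β-annulus, which avoids coupling and may draw fewer scaffold antibodies. It may not suit your antigens, but judge by titer, since even apparently monomeric fusions can immunize well.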